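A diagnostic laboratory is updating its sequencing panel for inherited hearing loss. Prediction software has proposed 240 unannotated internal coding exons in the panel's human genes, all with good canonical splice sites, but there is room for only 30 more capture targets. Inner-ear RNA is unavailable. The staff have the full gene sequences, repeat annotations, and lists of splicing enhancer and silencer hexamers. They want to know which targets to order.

**Question 1. What should the choice of targets rest on?**

It should rest on which predictions are real exons, judged by how each differs from its neighboring introns. Real exons tend to be richer in enhancers and poorer in silencers than their flanks, while most pseudo-exons resemble theirs. Counting motifs only within predictions would spend probes on favorable stretches of intron and miss exons that stand out locally. Including the flanks helps most for silencers.

**Question 2. How is that difference calculated?**

Take the sense strand and trim 3 nucleotides from each end of the candidate. Skip the 20 intronic nucleotides before the exon and the 6 after it, where splice signals bias composition, and collect the next 100 on each side. Flag exons under 46 nucleotides or introns under 126 as outside the established range.

Scan the three pieces separately with one motif list, counting each covered position once. Call the covered fraction De in the exon and Di in the pooled flanks. The score is (De − Di) / max(De, Di), or zero if both are zero. Repeat with the other list, preferably using hexamers pooled from several sources.

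**Question 3. How do the scores become an order for 30 targets?**

First check the code on controls. Known exons should average roughly +0.25 for enhancers and −0.4 for silencers, and repeat-free pseudo-exons about zero. Cross-validate cutoffs, starting near +0.14 and −0.22. For one ranking, try logistic regression on both scores and splice-site strength. That combination is unproven, so compare it with exon-only scoring on held-out controls.

Before taking the top 30, judge candidates overlapping antisense Alu repeats against Alu pseudo-exons, because even unspliced copies have exon-like silencer scores. Keep the rejected candidates on file, since separation is only moderate and young or rarely included exons often score weakly.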